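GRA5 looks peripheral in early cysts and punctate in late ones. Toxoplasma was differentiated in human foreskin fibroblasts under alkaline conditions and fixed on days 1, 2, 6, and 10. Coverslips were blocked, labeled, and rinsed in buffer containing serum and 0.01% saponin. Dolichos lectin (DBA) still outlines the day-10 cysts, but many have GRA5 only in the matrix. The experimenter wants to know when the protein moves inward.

The likely cause is extraction. Mature cysts are more easily stripped of GRA5, so using the same buffer on every day does not make the days comparable.

To check, prepare three coverslips per age, fixed for 10 minutes in 4% paraformaldehyde and quenched in 0.1 M glycine.

1. Preserve the membrane signal on one by limiting 0.01% saponin to a single 10-minute incubation. All solutions afterward must be free of detergent.
2. Reveal day-2 walls on another by maintaining 0.01% saponin from a 30-minute room-temperature block onward.
3. Reveal day-1 walls on the last by using 0.2% Triton X-100 in the same way. Expect it to remove mature GRA5 rims.

Missing DBA is normal on the first coverslip through day 3, so identify cysts by transmitted light plus a bradyzoite marker. Compare the proportion with peripheral GRA5 across treatments. If brief exposure preserves the late rims, do not report that GRA5 leaves the periphery. A matrix pool remains possible, because the pulse gives poor interior access. Longer fixation is an untested remedy.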